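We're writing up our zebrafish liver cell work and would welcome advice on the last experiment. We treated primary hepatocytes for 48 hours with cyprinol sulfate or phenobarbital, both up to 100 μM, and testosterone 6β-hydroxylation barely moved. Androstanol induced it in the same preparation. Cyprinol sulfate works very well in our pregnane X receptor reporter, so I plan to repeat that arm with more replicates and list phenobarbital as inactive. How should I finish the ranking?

The arm that most needs repeating is phenobarbital. Its half-maximal concentration is around 1 mM, so you stopped near the foot of its curve. At millimolar doses it can reach roughly double androstanol's activity, despite fish having no constitutive androstane receptor.

Extra replicates are unlikely to make cyprinol sulfate a strong inducer. A reporter indicates the concentrations at which a compound acts, but a large reporter signal can accompany very little enzyme induction.

Run all three together for 48 hours, with phenobarbital spanning 0.1–3 mM and the others spanning their reporter ranges. Include vehicle and viability wells. Fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is slope. Report EC50 and maximum in separate columns, and rank on the hepatocyte maximum.

For cyprinol sulfate and androstanol, measure the parent compound in the medium at 0, 24 and 48 hours. Rapid clearance by hepatocytes could explain underperformance, but it has not been demonstrated, so present it only as a possibility unless your measurements support it.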